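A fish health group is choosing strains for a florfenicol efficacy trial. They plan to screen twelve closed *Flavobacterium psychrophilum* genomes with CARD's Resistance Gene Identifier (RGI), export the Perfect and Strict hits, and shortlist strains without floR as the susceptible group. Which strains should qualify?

**1. Could a carrier reach the shortlist?**

Yes. Online RGI of 2023–2024 classes a full-length, 99%-identical floR variant as Loose because it narrowly misses the bitscore cutoff. Unless nudged to Strict, it disappears from this export.

**2. Would that variant cause high-level resistance?**

Probably, judging by association and sequence similarity.

**3. How should the group choose?**

Run a known carrier of the variant through the planned settings. If they miss it, first try `--include_loose`, judge hits by identity and coverage, and cross-check with ResFinder. Enrol strains that lack floR after these checks and also test susceptible.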